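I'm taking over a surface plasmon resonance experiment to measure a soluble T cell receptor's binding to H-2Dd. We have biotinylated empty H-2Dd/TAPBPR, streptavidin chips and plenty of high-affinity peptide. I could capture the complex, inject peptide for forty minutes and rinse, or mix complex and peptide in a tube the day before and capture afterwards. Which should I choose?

Both routes rely on a ligand dislodging the protein that keeps its site receptive. That protein can also hinder stable binding, so the changeover may outlast a short exposure, and a rinse clears only the fraction already freed.

On my chip, lingering TAPBPR would add mass while leaving fewer usable sites. I could mistake the low response for a poorly active receptor. Flow might change the rate, so I can only suspect this. With H-2Dd tetramers, however, an hour of strong peptide leaves TAPBPR that exhaustive washing won't remove, costing about 2.5-fold in staining EC50.

I'll use the tube, with tenfold molar peptide overnight at 4 °C. Monomers won't be reliably retained by the tetramer protocol's filter, so I'll capture an aliquot on streptavidin beads, wash it, and run SDS-PAGE beside a no-peptide control. I want the TAPBPR band gone before I commit a chip.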